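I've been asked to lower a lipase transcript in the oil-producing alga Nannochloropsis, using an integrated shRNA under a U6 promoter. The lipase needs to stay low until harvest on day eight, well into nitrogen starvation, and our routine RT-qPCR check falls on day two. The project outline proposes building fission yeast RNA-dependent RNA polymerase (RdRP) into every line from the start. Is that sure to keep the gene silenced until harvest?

A knockdown figure comes from the balance between transcription and silencing on the day the cells are collected, and either can shift while the cassette stays intact. In Schizochytrium, another oil-storing microbe, knockdown from this kind of cassette can weaken as a culture ages. Without added RdRP, an early check can therefore overstate repression at harvest. For my alga, that is a risk I need to test.

So no, the enzyme isn't sure to work here. It steadies silencing in one Schizochytrium strain, improving late reporter knockdown by roughly 20%. That strain's lack of its own RdRP is a likely reason for the fade, but the added enzyme might just be compensating for something else. Even there, its effects on native genes, growth, titer and off-target silencing aren't established.

First, I'll make the plain shRNA lines and grow three independent transformants beside a control without the hairpin, under our real starvation schedule.

Second, I'll collect RNA on days two, five and eight. Day eight matters most, since that is the age my claim concerns.

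Third, I'll normalize lipase mRNA to a reference gene that I've confirmed is steady through growth and starvation. Knockdown is one minus the ratio of that value to the control's value on the same day.

Fourth, I'll compare the days. If knockdown holds, day two will serve for this construct and process. If it changes, I'll report and rank on day eight. I can't get that number by subtracting 20%, because the gain from RdRP needn't equal the loss over time.

Fifth, if there is a fade big enough to matter, I'll run the same construct with and without Schizosaccharomyces pombe RdRP, following late knockdown, growth and oil titer.

I'll put the day-eight sample into the outline now and leave the extra transgene out of the first build.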